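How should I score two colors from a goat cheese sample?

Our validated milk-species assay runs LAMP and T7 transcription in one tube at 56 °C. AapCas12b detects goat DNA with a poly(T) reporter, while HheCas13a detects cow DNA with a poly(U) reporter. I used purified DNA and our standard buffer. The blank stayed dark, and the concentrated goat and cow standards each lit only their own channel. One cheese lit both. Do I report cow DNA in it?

Yes, report both cow and goat DNA. A second color can be misleading when active AapCas12b chews up a susceptible RNA reporter, such as the mixed-base one usually paired with TccCas13a. Not every lab encounters this, which is why you check a new mixture with the Cas12b target by itself.

Your RNA reporter is poly(U), which AapCas12b spares, and your concentrated goat standard already confirms that under your conditions. The cow standard also shows that HheCas13a works in your tube. Use your normal cutoffs and leave the assay as it is.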